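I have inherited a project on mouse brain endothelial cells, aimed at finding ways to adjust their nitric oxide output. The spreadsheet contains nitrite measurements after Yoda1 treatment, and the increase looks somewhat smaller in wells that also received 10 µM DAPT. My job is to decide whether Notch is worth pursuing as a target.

These numbers arise when Piezo1 admits calcium, which stimulates nitric oxide synthase. DAPT can blunt that influx by around 30% in human endothelium, so nitrite could drop without Notch. I cannot assume that figure holds in mouse cells. I will run fura-2 with matching doses and timing, subtract baselines and unstimulated controls, and take 1 − (DAPT area / vehicle area) as the loss. I will also inhibit ADAM10 with 5 µM GI254023X, checking that Notch1 cleavage falls while calcium holds. If nitrite then drops too, Notch deserves a knockdown experiment.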